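When does waiting longer make an effect harder to see?

Continuously blocking sodium channels reduces colony formation by electrically excitable lung cancer cells. Yet cells blocked for a day and then washed can produce extra colonies, probably because they rebound into hyperactivity. The eventual count conceals the initial suppression.

In pooled stem cell screens, strong differentiation factors alter gene expression within a day. The affected cells then divide slowly and die more often while their neighbors multiply, so a later harvest underrepresents them.

The mechanisms differ, but in both a second process overwrites the first.

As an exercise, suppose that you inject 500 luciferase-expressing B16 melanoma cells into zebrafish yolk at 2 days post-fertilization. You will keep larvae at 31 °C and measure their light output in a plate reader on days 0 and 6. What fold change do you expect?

To solve this, ask what could intervene between readings. Proliferation is the first process here, and graft loss, possibly immune, is the second. By fluorescence, B16 burden can approach 170% on day 3 and tumble a day later. Your ratio could thus understate growth or even suggest that none occurred.

Its value cannot be promised, because labs variously find expansion, stasis or steady decline in yolk, including with cells that grow at other sites. Confirm that light output tracks injected cell number, then measure daily in both yolk and perivitelline grafts. Label the time axis with larval age too, and separate growth from subsequent persistence only if your curve actually peaks.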